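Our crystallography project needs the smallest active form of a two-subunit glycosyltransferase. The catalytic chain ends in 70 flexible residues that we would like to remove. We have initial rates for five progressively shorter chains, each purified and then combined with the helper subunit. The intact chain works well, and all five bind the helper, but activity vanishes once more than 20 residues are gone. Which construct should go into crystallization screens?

The choice depends on what a zero rate means, so start with how a rate arises.

At saturating helper and fixed substrate, v = E × f × k. Here E is total enzyme, f is the fraction in working condition, and k is the rate per working molecule.

Dividing by the intact chain's rate at equal E gives R = (f_short / f_intact) × (k_short / k_intact).

R therefore reports catalysis only if the fractions match. If the helper prevents aggregation, and the tail permits recovery by recruiting it, a short chain made alone can have f near zero. An active intact chain says nothing about f_short. Nor does binding, since inactive protein can bind.

To give f_short its best chance, supply the helper during synthesis. Co-express it with all six N-terminally tagged chains, purify through the tag, discard aggregates by gel filtration and quantify both subunits. Recalculate R against the co-expressed intact chain, again with saturating helper.

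Screen the shortest unaggregated complex that retains good activity, and produce it by co-expression. Measure its substrate kinetics first, because rescue can be partial.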